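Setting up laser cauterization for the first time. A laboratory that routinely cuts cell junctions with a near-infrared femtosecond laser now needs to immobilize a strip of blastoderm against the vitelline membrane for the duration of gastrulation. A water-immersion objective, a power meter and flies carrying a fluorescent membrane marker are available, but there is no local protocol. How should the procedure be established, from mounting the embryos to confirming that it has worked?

Focus where the apical surface meets the vitelline membrane, and find the lowest dose that welds them together. Just 2 to 5 µm deeper, anchors tend to hold at first and then detach, probably because the weld is weaker.

1. Dechorionate in 50% household bleach for about two minutes, rinse well and select late cellularizing embryos.
2. Stick them to a coverslip with heptane glue, target side against the glass, and cover promptly with halocarbon oil. For a dipping objective, face the target side toward the lens and use water or PBS.
3. Measure power after the objective, and check that the laser and imaging foci coincide.
4. Locate the vitelline membrane by autofluorescence. A crisp honeycomb of cells means you are too deep.
5. On spare embryos, scan 20 to 50 µm lines, starting around half your cutting power and increasing in 10 to 20% steps at a fixed speed, slower than for cutting. Roughly 100 to 200 mW is a plausible range near 1030 nm, but it depends strongly on the system.
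6. Aim for a persistent, often autofluorescent scar with intact neighbours. If tissue recoils, leaks or bubbles persistently, reduce power and try repeated passes.
7. Build the strip in segments, refocusing to follow the curvature.
8. Image every 20 to 30 seconds through gastrulation. The scar must stay fixed relative to the vitelline membrane while nearby tissue moves, since a mark alone doesn't prove attachment. Follow every embryo to the end, because lateral cells barely move during early furrow formation, even when unanchored.

Include unburned controls on each coverslip. If anchors slip, recheck depth first, then add a parallel line.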